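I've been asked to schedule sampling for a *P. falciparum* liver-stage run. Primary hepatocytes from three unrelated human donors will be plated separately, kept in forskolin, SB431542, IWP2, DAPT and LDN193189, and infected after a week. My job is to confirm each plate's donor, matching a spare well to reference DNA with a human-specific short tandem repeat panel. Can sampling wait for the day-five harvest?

Parasite DNA in the extract might seem a problem, but the panel amplifies only human loci.

I do recognise a mixture tuned for host maintenance being used to support something else, a job its record doesn't guarantee. This cocktail gives no more or larger schizonts than B27 medium, and probably fewer and smaller ones, despite three ingredients that help alone. That unexplained shortfall may well appear in these plates.

To mislead me, though, it would have to reach my readout. I'm reading inherited repeat lengths, and the donor is the same whether a well holds many large schizonts or none. Comparing media would add nothing to that identification.

Sampling can wait. I'll collect the spare well from each plate on day five, extract its DNA, and match the profiles to the references as usual.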